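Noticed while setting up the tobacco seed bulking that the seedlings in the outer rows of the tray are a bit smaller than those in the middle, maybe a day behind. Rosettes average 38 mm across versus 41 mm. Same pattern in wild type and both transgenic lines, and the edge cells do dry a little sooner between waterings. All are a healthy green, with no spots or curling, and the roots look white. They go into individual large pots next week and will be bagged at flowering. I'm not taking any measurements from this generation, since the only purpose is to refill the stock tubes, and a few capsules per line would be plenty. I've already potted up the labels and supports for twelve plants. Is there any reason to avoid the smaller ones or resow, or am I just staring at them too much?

I'm staring at them too much. There's no reason to resow or avoid the smaller ones. A 3 mm difference in healthy seedlings, shared by all three genotypes, is an ordinary edge effect that fits the outer cells drying sooner. Being a day behind won't matter for seed production.

I'll pot up the twelve as planned, four per genotype, using any healthy seedlings. Until then, I can give the edge cells a little extra water and turn the tray when I pass.

The things that matter for the stock tubes come later:

- I'll bag each flower head before the first flowers open, removing any that already have, and use breathable bags so they don't go mouldy. Tobacco selfs readily without help.
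- I'll harvest when the capsules are brown and dry, one genotype at a time, since the tiny seeds stray easily.
- I'll dry the seed for a week or two in labelled paper envelopes, then store it cool and dry in the tubes.

Each capsule should give well over a thousand seeds, so a few per line will be ample.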